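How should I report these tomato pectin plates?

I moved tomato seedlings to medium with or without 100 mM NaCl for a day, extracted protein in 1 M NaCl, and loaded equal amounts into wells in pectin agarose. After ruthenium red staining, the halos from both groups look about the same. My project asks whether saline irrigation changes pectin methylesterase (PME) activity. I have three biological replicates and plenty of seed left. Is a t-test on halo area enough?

Best answer: A t-test would only compare extractable activity. Salt appears to stimulate existing PME, and extraction replaces the ions that surrounded the enzyme. Both groups can therefore look alike on one plate even if they behaved differently in the plant. The main fix is to put salt in the gel.

1. Make at least three independent extracts per group with 500 mM KCl, since your present buffer exposes the controls to NaCl. Load equal buffer volumes, because potassium can also affect PME.

2. Pour gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Add water, 100 mM NaCl, or 100 mM NaNO₃ to test whether chloride is needed. Also test 50 µM epigallocatechin gallate (EGCG) and 5 mM CaCl₂, each with and without NaCl. Both should inhibit.

3. Split every extract across all gels at 5 µg protein per well, with boiled extract on each to reveal staining artifacts. Incubate overnight at 37°C, stain with ruthenium red, and compare halo areas within extracts.

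4. Compare treated and untreated plants on plain gels, and report this as extractable activity.

5. Check the walls of both groups. Boil 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg total sugar on nitrocellulose. Include aliquots de-esterified with Na₂CO₃ at pH 11. Probe for de-esterified pectin with 2F4, backed by LM18 or JIM5. LM19 and LM20 alone could miss the change.

Activation is supported if salt gels give larger halos, extractable activity is unchanged, and the walls show de-esterification that lessens when plants also receive EGCG or calcium. It remains an inference and establishes no tissue, isoform or sodium specificity. The evidence comes from Arabidopsis at one salt concentration, and the base gel already holds about 100 mM sodium, so run a dose series for tomato.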